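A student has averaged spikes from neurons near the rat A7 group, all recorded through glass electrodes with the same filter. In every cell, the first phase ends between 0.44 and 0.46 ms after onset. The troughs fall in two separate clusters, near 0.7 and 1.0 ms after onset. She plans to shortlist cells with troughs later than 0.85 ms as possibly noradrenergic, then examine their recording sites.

The phases of an ordinary extracellular spike lengthen together from one cell to the next. Write its onset-to-zero-crossing time as D2 = s × a and its onset-to-trough time as D3 = s × b, where s is the cell's overall stretch and a and b describe the shape. A noradrenergic-type spike has a larger b relative to a.

A late trough therefore has two possible sources, greater stretch or different shape. When stretch varies widely, a cutoff in milliseconds confuses them. Taking D3/D2 = b/a removes s, and values beyond a tentative 1.7 then suggest the noradrenergic type.

Here, however, D2 is practically constant at 0.45 ms. Its spread of about 4 percent cannot explain troughs arriving some 40 percent later. Division would merely rescale the axis and return the same two groups, so no uniformly slow cells are hiding in her late cluster.

She should use her 0.85 ms cutoff as planned. Shortlisted cells whose sites lie among tyrosine hydroxylase-positive neurons can be reported as putative noradrenergic.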